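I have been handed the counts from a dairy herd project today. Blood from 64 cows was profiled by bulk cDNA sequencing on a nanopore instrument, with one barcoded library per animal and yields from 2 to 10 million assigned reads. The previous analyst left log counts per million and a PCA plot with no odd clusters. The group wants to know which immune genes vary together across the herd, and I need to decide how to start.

I cannot assume each gene's counts are proportional to yield. If they are not, dividing by totals leaves trends that can create or bury correlations, and PCA may miss them. So I will first calculate every normalized gene's Spearman correlation with log library size. About 95% should sit within ±2/√64, or ±0.25. If so, I will keep the scaling. If clearly more fall outside, then, lacking natural groups, I will regress each gene on log library size and correlate the residuals, remembering that any biology tied to yield disappears too.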